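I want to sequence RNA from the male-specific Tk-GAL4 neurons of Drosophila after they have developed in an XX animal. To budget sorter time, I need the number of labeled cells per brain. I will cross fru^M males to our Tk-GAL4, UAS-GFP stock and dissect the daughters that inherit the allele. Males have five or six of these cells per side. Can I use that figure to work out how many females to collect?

That figure applies only if you change the cross. Your daughters would be fru^M/+, in which these neurons are incompletely specified. Build the fru^4-40 deficiency into your GFP stock and collect fru^M/fru^4-40 females, which develop the male number. Both genotypes have one FruM-producing copy, yet the second allele changes the outcome, for reasons still unknown. Count cells in a few intact brains before booking the sorter, and allow for dissociation losses. If you need tighter labeling, use Otd-nls:FLPo with a FLP-dependent reporter, since fru^FLP is hypomorphic and would change the fru genotype again.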